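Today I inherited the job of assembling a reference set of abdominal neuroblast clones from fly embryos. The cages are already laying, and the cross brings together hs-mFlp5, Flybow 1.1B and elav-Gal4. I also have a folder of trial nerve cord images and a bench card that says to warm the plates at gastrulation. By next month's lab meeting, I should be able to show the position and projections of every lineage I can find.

What I need is a shock near each neuroblast's delamination, because that seems to be when the color can switch. The card's single early pulse would leave me short of latecomers such as NB2-4 and NB4-4.

I will run separate plates, heating some at stages 5–8 for early lineages and others at stage 11 for late ones. Since this explanation rests on indirect evidence, I will log which plates yield which lineages. The first division often comes before the switch, so I should expect gaps, including NB4-2 clones without RP2.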